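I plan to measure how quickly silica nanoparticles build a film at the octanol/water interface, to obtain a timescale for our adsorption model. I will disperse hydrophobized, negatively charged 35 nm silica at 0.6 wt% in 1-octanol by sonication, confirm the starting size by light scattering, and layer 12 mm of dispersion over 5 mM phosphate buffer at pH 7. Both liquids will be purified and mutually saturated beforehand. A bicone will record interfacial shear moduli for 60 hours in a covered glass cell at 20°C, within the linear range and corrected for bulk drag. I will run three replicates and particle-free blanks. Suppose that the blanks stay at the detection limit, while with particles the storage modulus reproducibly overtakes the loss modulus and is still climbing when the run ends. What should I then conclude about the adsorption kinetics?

Sixty hours looks very long for particles this small at this loading. At 0.6 wt% I have about 5 mg of silica per milliliter, and a packed monolayer of 35 nm spheres needs about 40 mg per square meter. The nearest 8 micrometers of dispersion contain that much. With octanol eight or nine times as viscous as water, the diffusion coefficient is around 1.5 square micrometers per second, so enough particles should reach the interface in about a minute. Diffusive supply cannot explain days of growth.

An adsorption barrier could, since negative particles may be repelled near the interface. So could slow rearrangement of a film that formed early, because the modulus reflects contacts between particles as well as their number. But my 12 mm column holds roughly 1,500 monolayers' worth of silica, all sitting above the interface and denser than the octanol.

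Single particles would settle only about 20 micrometers in the whole run, far less than they diffuse, so they should not form a sediment. A micrometer-sized cluster that is one quarter solid would fall about 4 mm. If just one percent of the silica were in such clusters, they would deliver around five monolayers' worth. That is plausible after sonication, and a good starting size does not exclude clusters forming over the following days in wet octanol. A growing deposit touching the bicone could readily become elastic and keep stiffening.

My controls would not distinguish that from adsorption. Flat blanks argue against contamination from the liquids and instrument drift, while saturation and the cover make solvent transfer and evaporation unlikely. But the blanks contain nothing that can settle, settling would reproduce across replicates, and the drag correction assumes uniform bulk liquids, so it would assign a thin sediment to the interface.

I would conclude only that the particles produce an increasingly elastic layer at or near the interface, and I will not give the model an adsorption time from this curve. I am confident of that limit, though settling remains a suspicion. Before interpreting further, I will repeat the run with the same dispersion at a much smaller depth, about 3 mm, with the drag correction adjusted. Adsorption and film aging should barely notice, whereas a deposit fed by settling clusters should fall behind as its supply runs out.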